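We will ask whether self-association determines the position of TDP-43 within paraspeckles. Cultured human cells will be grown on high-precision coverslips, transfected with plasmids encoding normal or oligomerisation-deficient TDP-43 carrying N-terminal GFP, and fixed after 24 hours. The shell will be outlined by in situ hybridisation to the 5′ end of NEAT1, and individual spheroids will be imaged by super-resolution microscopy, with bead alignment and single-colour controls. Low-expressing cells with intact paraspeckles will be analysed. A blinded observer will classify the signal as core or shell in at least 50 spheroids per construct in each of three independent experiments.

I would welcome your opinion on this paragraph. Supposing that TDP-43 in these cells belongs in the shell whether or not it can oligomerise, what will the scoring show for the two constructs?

The obvious expectation is that both constructs will be scored predominantly as shell. GFP signal should form a ring or a series of peripheral patches coinciding with the NEAT1 5′ signal, around a comparatively empty centre. Some spheroids will be scored as core because they are small, dim or imaged away from their equator, but that minority should be similar for the two proteins.

What could undo this is that you are observing tagged proteins expressed from plasmids. To change the result, the tag or the extra protein would have to move TDP-43 into another layer, or disturb the structure enough that the layers could no longer be distinguished. GFP is only about 4 nm long, whereas a paraspeckle is roughly 350 nm across, so the tag's reach is negligible on the scale being scored. TDP-43 is recruited through its RNA recognition motifs, which bind UG-rich stretches of NEAT1, and an N-terminal GFP leaves those motifs intact. Even if the tag somewhat weakened self-association through the neighbouring N-terminal domain, that would not alter position under your supposition. Excess TDP-43 can reduce paraspeckle formation, but you analyse low-expressing cells with intact paraspeckles, and the NEAT1 signal independently marks the shell in each spheroid. Both constructs also carry the same tag and are selected in the same way. There is little reason to expect either to be driven into the core, and bead alignment and single-colour controls cover the main optical sources of misassignment.

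The straightforward reading therefore holds. Across at least 150 spheroids per construct, expect a large shell majority for both, with no reproducible difference when the proportions are compared across the three experiments. That would support the conclusion that TDP-43 does not need to oligomerise to occupy the paraspeckle shell in these cells.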